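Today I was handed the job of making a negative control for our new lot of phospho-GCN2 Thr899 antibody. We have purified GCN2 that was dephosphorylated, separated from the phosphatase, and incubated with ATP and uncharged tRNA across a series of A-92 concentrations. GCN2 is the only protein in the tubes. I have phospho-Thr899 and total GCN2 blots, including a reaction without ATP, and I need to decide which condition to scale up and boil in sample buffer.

Could Thr899 mislead me? It can when the goal is blocking eIF2α phosphorylation in cells, because A-92 may achieve that while autophosphorylation persists, and higher doses can stress the cells. My tubes contain neither cells nor eIF2α, and autophosphorylation is exactly what I need to prevent. I will divide phospho-Thr899 by total GCN2 as usual and take the lowest concentration that matches the reaction without ATP. Labs report mixed effects of A-92 on this band, so I will check that it really reaches background before scaling up.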